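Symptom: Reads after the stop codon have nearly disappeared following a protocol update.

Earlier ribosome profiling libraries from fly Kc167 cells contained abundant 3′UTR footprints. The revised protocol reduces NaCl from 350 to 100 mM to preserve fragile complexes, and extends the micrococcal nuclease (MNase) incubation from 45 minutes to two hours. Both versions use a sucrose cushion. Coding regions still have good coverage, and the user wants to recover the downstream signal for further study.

Cause: A footprint is sequenced only if it outlasts the nuclease, and those in 3′UTRs are digested away sooner than those in coding regions. They tolerate high salt, which may protect them by slowing MNase, although this is unproven. Lowering salt to be gentle and lengthening the incubation can therefore both reduce the signal.

Remedy:

1. Start with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using about 100 units of MNase for 40–60 minutes at room temperature.
2. Test several doses at both 100 and 350 mM on portions of one lysate. Equal units need not produce equal digestion.
3. Assess each reaction by sucrose gradient, footprint length and the proportion of 18S rRNA reads.
4. Divide 3′UTR reads by total mRNA reads, and choose a condition that retains them while still yielding monosomes.

Limits: Support comes mainly from one laboratory, and findings elsewhere are mixed, so confirm the effect with this titration before committing samples. Expect poor reading-frame information under these conditions. Recovered fragments do not prove translation.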